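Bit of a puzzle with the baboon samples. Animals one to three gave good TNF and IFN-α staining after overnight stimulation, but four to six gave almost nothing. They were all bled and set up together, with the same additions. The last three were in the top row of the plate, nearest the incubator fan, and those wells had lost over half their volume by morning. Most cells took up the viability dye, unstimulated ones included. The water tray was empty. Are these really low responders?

No, those wells almost certainly dried down and the cells died. Losing over half the volume more than doubles the salt concentration, and death in the unstimulated wells fits that. Record animals four to six as technical failures, since even the surviving cells won't give reliable results.

Repeat them from fresh blood or frozen cells, with a few changes:

- Refill the tray with sterile water and let the humidity recover first.
- Use inner wells, fill the outer ones with 200 µL PBS (for a 96-well plate), and keep away from the fan.
- Include one of the first three animals as a reference, if possible.

Check volumes and viability before staining. It's also worth confirming good viability for animals one to three, as they shared the dry incubator.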